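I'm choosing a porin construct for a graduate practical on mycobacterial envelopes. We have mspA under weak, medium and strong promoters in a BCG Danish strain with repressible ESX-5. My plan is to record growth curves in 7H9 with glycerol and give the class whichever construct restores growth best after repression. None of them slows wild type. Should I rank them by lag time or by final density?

Either ranking could mislead in 7H9, because a construct that feeds cells well may also sensitise them to the medium's metals. Zinc matters here as well as copper: each alone can inhibit a porin-expressing ESX-5 conditional strain, although wild type with that porin stays healthy.

Rank them in 7H9 base made from scratch without either metal, albumin or Tween, using 0.5% glycerol and 0.01% tyloxapol. Iron is tolerated, so include 40 mg/L ferric ammonium citrate if growth without it is too slow for class.

Pretreat the repressed cultures with 100 ng/mL anhydrotetracycline for three days, start washed cells at OD600 0.01, and refresh the drug each week. Hold antibiotics constant. Pick a construct whose repressed curve matches unrepressed controls, provided repressed empty-vector cells stay inhibited and nothing grows without glycerol. Check continued depletion and retention of PDIM lipid before distributing it.

This advice is extrapolated from M. tuberculosis, so try copper, zinc and iron separately at their 7H9 amounts. A porin-dependent lag without repression is your warning of metal trouble.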